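Molecules often interact well only when adjacent structures add contacts or hold them in position. A nanobody, for instance, may bind the histone pair H2A–H2B but neither member separately. A search that offers it one purified histone at a time then eliminates the real target.

Similarly, residues lying outside a peptide's MHC-binding core can strengthen the T cell response, perhaps by stabilising the complex. Removing them costs potency, and plain glycine spacers recover only part of it. In both cases, the minimal reagent understates the natural one.

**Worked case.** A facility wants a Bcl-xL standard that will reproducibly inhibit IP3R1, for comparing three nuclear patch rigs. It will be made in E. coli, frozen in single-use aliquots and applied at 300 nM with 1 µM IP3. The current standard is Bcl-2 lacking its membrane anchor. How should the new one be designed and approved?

Imitating the current standard would remove an adjoining structure, along with any help that it gives. Like the partner histone or peptide flank, the anchor is easily thought dispensable, and omitting it here would make sound rigs seem faulty.

For reasons still unproven, purified Bcl-xL requires its anchor to inhibit IP3R1, while Bcl-2 does not. Specify residues 1–233, and check every lot by intact mass, since ordinary gels miss clipped tails. Do not approve lots by melting temperature, which favours the truncation. Approve them by titration against liposomes with 100 nM Bax and 20 nM cBid, expecting dye release to halve near 20 nM, and then confirm channel inhibition.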